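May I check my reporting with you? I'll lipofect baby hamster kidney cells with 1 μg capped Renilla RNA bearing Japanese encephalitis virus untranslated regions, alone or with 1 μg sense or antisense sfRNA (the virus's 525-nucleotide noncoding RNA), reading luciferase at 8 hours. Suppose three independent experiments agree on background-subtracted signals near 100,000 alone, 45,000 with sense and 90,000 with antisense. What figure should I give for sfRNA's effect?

A capped reporter RNA is translated directly, so light at 8 hours reflects how much gets in, how long it survives and how well it is translated. Adding a second RNA doubles the load, which could lower the signal by itself. Antisense matches sense for mass and length, making it the closer comparison: 45,000 over 90,000 is 0.50.

Antisense can also pair with the reporter's viral 3′ untranslated region, so is it a fair baseline? It sits only 10% below reporter alone. For that to hide a large loading effect, pairing would have to boost expression by almost exactly the offsetting amount, which seems unlikely. Your two baselines give reductions of 50% and 55%, much the same answer.

I'd report that sense sfRNA reduced reporter expression by about 50%, or twofold, relative to an equal mass of antisense RNA. Calculate that ratio within each experiment and give its mean and spread. Show the values relative to reporter alone as well, which are 45% for sense and 90% for antisense.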